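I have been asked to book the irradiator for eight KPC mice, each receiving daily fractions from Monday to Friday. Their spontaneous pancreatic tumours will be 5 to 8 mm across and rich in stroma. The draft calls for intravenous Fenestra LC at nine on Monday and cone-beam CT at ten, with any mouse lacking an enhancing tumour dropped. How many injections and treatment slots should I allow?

Before I count anything, I see that enrolment hangs on one prompt look at tissue that is difficult to reach. A slow process and an absent one give the same answer when questioned too soon. I remember that some cancer lines seem resistant to an inhibitor of the enzyme MTAP on day six, when a sensitive line has already responded, yet prove highly sensitive by day twelve.

My quick responder would be the blood vessels. They would shine at ten o'clock and reassure me, while I dropped perfectly usable mice and booked too few slots.

Although sold for liver imaging, Fenestra LC builds up in KPC tumours and brightens them unevenly by 24 hours. I will move the injection to Sunday morning, at the supplier's dose, and reserve all forty slots. The evidence is slim, so I will first confirm enhancement in a few known tumours. One dose can last at least six days, ending up strongest at the border, so I will budget eight injections and inspect the remaining contrast before giving more.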